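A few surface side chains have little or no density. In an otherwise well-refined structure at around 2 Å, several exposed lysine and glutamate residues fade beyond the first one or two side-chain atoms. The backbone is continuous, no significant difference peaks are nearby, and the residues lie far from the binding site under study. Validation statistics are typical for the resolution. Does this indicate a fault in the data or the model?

No, this is normal at 2 Å. Exposed lysines and glutamates often adopt many conformations, so their density averages away. Radiation damage can also weaken glutamate carboxylates, but nothing you describe calls for reprocessing or rebuilding.

I'd keep the side chains complete, in common rotamers that avoid clashes, and let the B-factors rise at full occupancy. Truncating them at the last visible atom is also accepted, provided you keep the correct residue names. Avoid zero occupancies, which can mislead people using the coordinates.

Apply one convention throughout, mention it in the methods and carry on towards deposition. If you do truncate, restore the missing atoms before calculating an electrostatic surface, or those charges may be left out.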